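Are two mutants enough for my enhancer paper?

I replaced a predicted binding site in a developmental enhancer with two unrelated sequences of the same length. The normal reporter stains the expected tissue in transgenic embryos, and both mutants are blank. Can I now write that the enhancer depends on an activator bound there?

You need a deletion first. Using two replacements makes an accidentally created site unlikely, but both might derange a local protein complex that then shuts down the entire enhancer.

Remove the site along with its surroundings, since a motif-sized deletion could cause the same trouble. Near an end, use two nested truncations. A central site needs an internal deletion, which also changes spacing. Run wild type alongside, and score pattern, strength and the fraction of transgenic embryos that stain.

If deletion also lowers expression, activating input is supported, although you have removed neighbors too. If staining survives, the remainder can work without that input.

In that case, flip 50–80 bp spanning the site in both normal and mutant enhancers, and repeat with different breakpoints. Activity in both versions favors local disruption. Evidence for such rescue is thin, so see whether it happens in yours.

Don't discard the activator yet, particularly if flipping fails. Mutate adjacent sites singly and together with your replacement. Stronger or recovered staining suggests that your deletion took out an activator and its opposing repressor.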